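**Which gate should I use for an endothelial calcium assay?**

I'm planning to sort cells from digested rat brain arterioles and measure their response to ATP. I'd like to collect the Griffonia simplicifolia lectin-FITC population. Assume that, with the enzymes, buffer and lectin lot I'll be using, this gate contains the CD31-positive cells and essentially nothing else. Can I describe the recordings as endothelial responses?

**Best answer**

A lectin reports accessible sugars, so its value as a cell marker depends on which cells it binds in the preparation at hand.

That matters for rat brain arterioles dissociated with Liberase TM and trypsin and stained in EDTA-containing buffer. There, Griffonia lectin labels smooth muscle and leaves endothelium unlabelled, and a sort based on it would collect the wrong cells. Labs do not all see this, which is why each should check its own digest with an anti-CD31 co-stain.

Your description already supplies the answer to that check. Under your own conditions, the lectin labels CD31-positive cells and spares the rest. It is therefore a valid endothelial marker for you, whether species or sample handling accounts for the other pattern. You would need to repeat the comparison if you changed the enzymes, buffer or lectin product.

Keep the protocol as it is, gate on live single cells, and collect the lectin-positive population. Run your ATP assay and describe the recordings as endothelial responses.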